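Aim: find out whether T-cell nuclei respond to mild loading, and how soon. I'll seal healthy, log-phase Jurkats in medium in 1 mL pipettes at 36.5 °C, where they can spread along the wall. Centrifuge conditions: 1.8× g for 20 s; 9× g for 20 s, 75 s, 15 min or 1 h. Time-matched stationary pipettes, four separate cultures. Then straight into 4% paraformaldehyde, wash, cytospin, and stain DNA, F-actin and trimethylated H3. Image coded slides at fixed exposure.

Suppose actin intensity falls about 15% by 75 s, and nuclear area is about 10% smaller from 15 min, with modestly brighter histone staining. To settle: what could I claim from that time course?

I'll follow the cells from pipette to image. Smaller, brighter nuclei and less F-actin make me wonder first whether some are turning apoptotic. But Jurkats routinely tolerate pelleting at a few hundred times gravity, so 9× g is very gentle, and 75 seconds is too soon for apoptotic actin loss. A 10% fall in mean area would need roughly a fifth of the nuclei to halve in area, which would be conspicuous and is implausible in healthy cultures at 15 minutes.

Next I ask which cells get left behind. At a rough settling speed of a few micrometres per second, they cross the bore in a minute or two at 9× g, and in ten to twenty minutes when stationary. They spread along the wall without forming a deep pellet, and the later controls have wall contact too. Jurkats adhere poorly, so substantial selective retention seems unlikely. Fixation then precedes the much stronger wash and cytospin forces, which cannot provoke a living response and are shared by the controls. Cytospinning does flatten cells, so my measurement is projected area, which need not track volume.

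Finally, I follow the stain into the number. The same histone signal in 10% less area is about 11% brighter per pixel, enough to explain a modest increase. I would therefore check integrated intensity per nuclear image before suggesting any gain in methylation.

I could claim that mild centrifugal loading lowers F-actin staining by 75 seconds and reduces projected nuclear area by 15 minutes in Jurkats. At 9× g, the nuclear change becomes detectable between 75 seconds and 15 minutes and persists at one hour, with histone brightening consistent with compaction. That order doesn't establish that actin drives the nuclear response, and the single 20-second point says nothing about longer exposure to 1.8× g.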